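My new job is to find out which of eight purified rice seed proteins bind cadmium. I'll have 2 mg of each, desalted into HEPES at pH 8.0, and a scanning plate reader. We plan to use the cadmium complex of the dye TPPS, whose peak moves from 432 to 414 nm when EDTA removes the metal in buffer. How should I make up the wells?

I know where the free dye absorbs only when it has the solution to itself. A sample brings other material, which can interfere with a reporter and leave the reading low while the standards look perfect. I remember that strongly oxidized biochar sheds soluble matter that moves a test dye's band, probably by binding it, so dye still in solution is probably counted as gone.

In my wells, released dye will meet protein. Proteins can bind free TPPS and push its band to longer wavelengths, where it passes for the cadmium complex. I don't know that these rice proteins will, but any that do could be listed as nonbinders despite having taken the metal.

The known countermeasure is 0.1% SDS, which suppresses that association. First I'll scan cadmium-free TPPS with and without each protein, both with and without SDS. With detergent, the peak should stay at 414 nm. If so, each well gets 50 mM HEPES at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, then 0.1% SDS once the complex has formed, and finally 0.05 mg/mL protein. I'll look for a rise at 414 nm and a fall at 432 nm against protein-free wells.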